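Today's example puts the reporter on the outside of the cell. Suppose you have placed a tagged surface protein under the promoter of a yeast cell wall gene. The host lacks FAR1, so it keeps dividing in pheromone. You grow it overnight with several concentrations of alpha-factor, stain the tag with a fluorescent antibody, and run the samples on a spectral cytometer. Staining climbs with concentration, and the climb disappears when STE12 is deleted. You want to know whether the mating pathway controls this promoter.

Before you answer, ask what any other promoter would have done. Pheromone changes cell shape and raises reporter protein per cell generally, by roughly three- to fourfold in sensitized strains. Your signal is that boost multiplied by any promoter-specific change. The boost also grows with dose and needs Ste12, so neither observation settles the matter. Nor does deleting FAR1, because those cells still shmoo and still brighten.

The most useful thing you can do is display the same protein from constitutive promoters, preferably both PGK1 and TDH3, at the same locus in the same background. Treat and stain those strains, along with a reporter-free strain, at every dose and time. Record side scatter, SSC, as a proxy for size and shape, and make sure your gates keep the shmoos.

Now for the arithmetic. Subtract the signal of the identically treated reporter-free cells to get F. Your raw fold change is R = F(treated)/F(untreated). Next, calculate N = F/SSC on a linear scale and take N(treated)/N(untreated). Look at the constitutive strains first. They should land near one, and if they don't, scatter has not captured the boost.

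For a cross-check, call the controls' raw fold change B and calculate R/B at each dose and time, carrying the replicate uncertainty of both terms. Measure B yourself, since your host may behave differently from a sensitized one.

A corrected value near one means no detectable specific regulation. A value clearly above or below one suggests induction or repression, which you then confirm by measuring mRNA. Report the raw and corrected numbers together, and don't claim a mechanism for the boost, because that is unresolved.

Finally, if your aim were simply to put more antigen on each cell, you would keep the raw number. That extra protein is really there.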